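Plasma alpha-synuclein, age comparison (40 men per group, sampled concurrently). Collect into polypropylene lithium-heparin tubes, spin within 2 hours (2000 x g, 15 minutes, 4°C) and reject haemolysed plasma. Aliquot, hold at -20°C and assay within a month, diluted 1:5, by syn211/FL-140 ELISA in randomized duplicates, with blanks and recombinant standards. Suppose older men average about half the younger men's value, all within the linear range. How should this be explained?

My first thought is loss through degradation, aggregation or sticking to tubes. Plasma holds roughly 10 ng/ml of alpha-synuclein, under a nanomolar, whereas aggregation usually takes micromolar concentrations and days. Other proteins, at about 70 mg/ml, outnumber it a millionfold and will saturate the polypropylene first. Two hours' standing, a month frozen and one thaw might cost 10–20% as a rough guess, but shared fractional losses cancel. Even if the younger samples lost nothing, the older ones would have to lose half, and concurrent sampling with identical handling makes that implausible.

I also wonder about red cells, which hold roughly a thousand times the plasma concentration, so even 0.1% lysis could rival the true signal. Rejecting haemolysed plasma removes the worst cases, and trace lysis should mainly add scatter. To create this gap, it would have to supply half the younger men's signal while sparing the older men, and nothing in the procedure favours that.

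I would therefore explain the result as a real, age-associated difference: the older men have about half as much immunoreactive alpha-synuclein in their plasma. The comparison does not reveal whether release, clearance or the protein's antibody-accessible form differs, and it does not establish anything about brain levels.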